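An error bar leaves out whatever stayed fixed while you collected it. Relate a weakly expressed gene to cancer survival, and you get a tidy interval. Quantify the same patients' RNA through another pipeline, and the conclusion may change, possibly because decisions about assigning a few reads rival the biology.

Or hold a motor-coated bead against a microtubule with a laser. It pulls one way again and again, probably because the same motors stay engaged. Let it tumble, and it may pull the other way. In both cases, confidence rested on a single view.

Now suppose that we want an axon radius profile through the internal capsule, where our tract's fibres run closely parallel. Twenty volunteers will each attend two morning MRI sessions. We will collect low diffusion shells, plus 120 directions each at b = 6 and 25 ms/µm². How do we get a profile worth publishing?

What stays fixed across those sessions? The conversion from signal to radius. That is our pipeline, and rescanning is just another pull from the same side of the bead. Any non-axonal signal will be counted as axons both times. Unlike tumbling, though, our second view must come from a different calculation.

Two high shells give a spherical-mean radius and a spherical-variance radius. A single axonal compartment requires them to match, but each can repeat nicely while the first runs roughly a tenth higher. Don't simply trust the smaller one. Variance cancels cell bodies, yet simulated glial processes enlarge both estimates, generally the mean more. Whether glia explain the gap in people is unproven.

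So calculate both, averaging signals within segments to a signal-to-noise ratio near 100, and test the paired differences. Simulate your noise and sweep the assumed diffusivities. If the offset survives, publish both as effective MR radii that may include more than axons.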